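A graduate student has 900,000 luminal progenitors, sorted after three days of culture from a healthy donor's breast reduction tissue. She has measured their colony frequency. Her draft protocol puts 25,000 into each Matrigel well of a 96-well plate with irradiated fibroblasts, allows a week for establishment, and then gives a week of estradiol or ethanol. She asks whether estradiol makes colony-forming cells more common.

**Which choice most threatens her answer?**

Adding fibroblasts does. They enrich progenitors even in the ethanol wells, so a hormone capable of roughly doubling frequency can appear to add only around a tenth.

**How should she redesign the wells?**

She should seed 50,000 progenitors in each without fibroblasts, a density at which they can sustain themselves. She then compares 10 nM estradiol with ethanol, using feeders only in the final assay and calculating colonies per epithelial cell plated. Because the evidence is slight and other groups' findings are inconsistent, she should verify that ethanol wells retain their input frequency and run some feeder wells at equal epithelial density.

**How can she tell whether the cells sense the hormone?**

She should move spare established gels into phenol red-free medium with 5% charcoal-stripped serum for 48 hours. After another 24 hours with estradiol or ethanol, she measures PGR, GREB1, H19 and ESR1 as a set, optionally sampling treatment day seven too. PGR commonly responds, though not in every lab, so flat PGR and TFF1 alone do not show failure.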